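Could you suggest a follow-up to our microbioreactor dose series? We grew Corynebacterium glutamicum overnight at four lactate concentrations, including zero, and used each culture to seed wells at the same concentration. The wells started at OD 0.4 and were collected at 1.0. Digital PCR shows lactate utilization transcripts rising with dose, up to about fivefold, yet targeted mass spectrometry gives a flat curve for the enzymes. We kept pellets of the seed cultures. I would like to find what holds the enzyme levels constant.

Most people would start with ribosome profiling, but your wells have doubled only about 1.3 times. Their transcripts reflect the last few minutes, while much of their protein dates from the night before.

Pay particular attention to the zero-dose seed. If it ran short of oxygen, it may have made lactate and induced these very enzymes. The dosed seeds may have consumed their lactate and relaxed, ending with less enzyme than the control. Seeding at matched doses therefore gives no protection.

1. Divide starting by final density to get the inherited fraction. Yours is f = 0.4.

2. For each dose, predict a stable enzyme's ratio to the control as [fT + (1 − f)r] / [fC + (1 − f)]. Here r is the transcript ratio, assumed constant, and T and C are the dosed and undosed seed levels relative to steadily growing controls. With r = 5, hypothetical values of T = 2 and C = 8 give exactly 1.

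3. Replace those guesses by assaying every seed pellet separately, alongside a steadily growing control. This is your most valuable measurement. Stationary-phase RNA from each medium is a weaker substitute, and a lack of general stress markers cannot clear the seeds.

4. Plot enzyme amounts as well as ratios. Hidden induction predicts plentiful enzyme at every dose, even where the transcript is scarce. If you move to isobaric tags, allow for compression by standardizing RNA and protein log ratios separately.

5. Repeat with exponential seeds and greater dilution. Bringing the control's excess below 10% takes log2[(C − 1)/0.1] doublings, just over six for C = 8. The enzyme curve should then approach the transcript curve.

Evidence for this mechanism is circumstantial, so for now report transcript induction with no detectable protein difference after 1.3 doublings, possibly from carryover. Pursue post-transcriptional control if the curve stays flat after extensive dilution, the enzymes prove short-lived, or the seed levels cannot explain the gap.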